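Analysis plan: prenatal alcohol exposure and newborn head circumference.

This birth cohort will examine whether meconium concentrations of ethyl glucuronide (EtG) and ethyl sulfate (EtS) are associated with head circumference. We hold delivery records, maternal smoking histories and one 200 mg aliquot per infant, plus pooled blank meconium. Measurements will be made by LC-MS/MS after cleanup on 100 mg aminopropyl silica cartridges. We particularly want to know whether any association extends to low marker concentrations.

**Rationale.** Matrix interference could misclassify infants with low concentrations and distort the association. We will therefore avoid a single elution with methanolic ammonia, which recovers standards well but also releases meconium interferences. Ammonia in acetonitrile releases EtS while retaining EtG and the interferences. Following that step, the interferences wash off in 1% methanolic formic acid, and EtG elutes at 3%.

**Preparation.** Solutions will be made fresh. Each aliquot will be homogenized with deuterated standards in 0.5 mL methanol, mixed with 1 mL acetonitrile and centrifuged. Analysts will then proceed in this fixed order.

1. Condition with 1 mL each of methanol and 1% aqueous formic acid.
2. Apply the extract, wash with 1 mL methanol, and apply vacuum for 3 minutes.
3. Recover EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile.
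4. Wash with 1 mL each of 1% formic acid in methanol and plain methanol, discard both, and dry for 3 minutes.
5. Recover EtG in a new vial with 1 mL of 3% formic acid in methanol.
6. Evaporate the vials separately at 50 °C under nitrogen to avoid suppression by ammonium formate. Unite the residues in 100 µL of 0.1% aqueous formic acid.

**Verification.** Support for this procedure is limited, so all fractions from the spiked pool will be assayed before any cohort aliquot is used. EtG in the acid wash will prompt a weaker or smaller wash. We will calibrate in matrix, establish our own quantification limits, and report matrix effects as 100 × (B/A − 1), with B the response in blank extract spiked after cleanup and A the response in solvent.

**Statistics.** Head circumference will be regressed on categories of each marker, adjusting for gestational age, sex and smoking. Results below the quantification limit will form the reference category, and quantifiable results will be divided into thirds.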